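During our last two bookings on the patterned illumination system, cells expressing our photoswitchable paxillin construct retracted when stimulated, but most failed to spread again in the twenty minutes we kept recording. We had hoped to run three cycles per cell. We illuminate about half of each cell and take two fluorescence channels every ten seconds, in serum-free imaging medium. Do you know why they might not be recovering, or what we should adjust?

My best guess is that your imaging keeps the switch activated. If it is LOV- or CRY2-based, GFP or CFP excitation every ten seconds can prevent it from resetting. Record recovery using only 561 or 640 nm light every 30 to 60 seconds, and put a red filter in the transmitted light path. If it is Dronpa-based, it needs a violet reset pulse for prompt recovery.

Next, the cells may be poorly equipped to respread. Serum-free medium reduces protrusion, and losing adhesion across half a cell is a big insult that can take half an hour to repair, longer than you recorded. Add 2 to 10% serum, check that the sample is at 37 °C with CO2 or HEPES, and stimulate a 5 to 10 µm patch at one edge. The third possibility is phototoxicity, especially if you see blebbing, so use the lowest dose that gives a response.

To separate these in one booking, stimulate a few cells, leave them completely dark and take single images at twenty and forty minutes. Recovery by twenty implicates your imaging light. Repeat with serum, and give cells expressing ordinary tagged paxillin your original protocol. If those also retract, the light itself is doing damage.

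For three cycles, stop each stimulus as soon as the edge starts moving and allow 30 to 45 minutes between them. If your switch is AsLOV2-Zdk2 with the slow-rebinding V416L mutation, try wild type, which reconnects faster but disrupts less reliably. If recovery remains incomplete, use one cycle per cell across several stage positions.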